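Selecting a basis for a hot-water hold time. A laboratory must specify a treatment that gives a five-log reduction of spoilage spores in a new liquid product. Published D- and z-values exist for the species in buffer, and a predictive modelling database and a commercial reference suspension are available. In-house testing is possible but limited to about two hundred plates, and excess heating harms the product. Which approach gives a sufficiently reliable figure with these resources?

Use the published values to plan a small experiment, measure the D-value in the product itself, and then confirm the calculated hold with an inoculated trial. Buffer data alone can be out severalfold because pH, sugar and fat alter resistance, and covering that uncertainty with extra heat would damage the product. The database is best used to choose the temperature and sampling times.

The reference suspension makes a convenient inoculum, provided it is at least as resistant as your spoilage organism. Ask how it was grown and cleaned, since highly purified Bacillus spores can die faster in wet heat than lightly washed ones and give too short a hold. There is no general correction factor, so compare it in the product with a lightly washed, plate-grown crop at the same count and use the tougher. Grow that crop from an isolate from spoiled product or ingredients if you have one. Inoculate to about ten million spores per mL, adding no more than 1% by volume. Heat small sealed samples fully submerged in a stirred bath, start timing when a probe in a dummy sample reaches temperature, and cool in iced water.

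Spend about 30 plates on that comparison and range finding, which saves wasting later ones on the wrong dilutions. Use about 110 on three independent curves at the intended temperature, each with six times, three dilutions and duplicate plates. Keep the remaining 60 for confirmation and controls. Make the curves span the full five logs, since a shoulder or tail makes extrapolation unreliable.

If the curves are straight, set the hold at five times the upper 95% confidence limit of D. If they bend, use the observed five-log time in the most resistant run, plus a margin for variation between runs. Confirm it three times with the same spore preparation in the real container, measuring at the coldest point, and check that product carried onto the plates does not suppress recovery.

A published z-value is adequate for corrections of a few degrees, so test a second temperature only if the process setting is still undecided. If the hold harms quality, try hotter and shorter, which usually does less damage for the same kill.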